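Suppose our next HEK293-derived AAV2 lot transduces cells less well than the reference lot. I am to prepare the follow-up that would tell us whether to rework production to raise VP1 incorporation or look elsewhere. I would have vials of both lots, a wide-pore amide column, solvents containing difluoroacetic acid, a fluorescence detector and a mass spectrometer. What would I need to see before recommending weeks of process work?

A rushed measurement could show a VP1 shortage that the column itself had created. At the customary 60 °C, VP1 and VP2 overlap, and some VP1 fluorescence is integrated as VP2. Their ratio shrinks to roughly half, and VP2 can appear the more abundant when it isn't. With a weak lot to explain, I would be tempted to believe it, especially as the peaks would repeat nicely. Running the reference hot as well would just give me two distorted values.

First, I will equilibrate the column at 25 °C, where the pair is resolved nearly to baseline. This matters more than anything else in the plan.

Second, I will prepare water and acetonitrile with 0.1% v/v difluoroacetic acid in each, and inject 1 μg of each lot in triplicate, undiluted and undenatured. For a 2.1 × 150 mm column, a usable program at 0.1 mL/min is 85% acetonitrile for 3.5 minutes, a 0.1-minute step to 64.5%, a 7.1-minute hold, and a 21.3-minute ramp to 58.5%. I will excite at 280 nm and detect at 348 nm.

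Third, I will integrate VP3, the little peak after it, VP1 and VP2. If that little peak turns out to be modified VP3, I can regroup it later without changing the VP1 result. Each protein's apparent copy number is 60 times its area divided by all four areas together. Lacking calibration, I will compare against our reference lot and avoid judging by textbook copy numbers.

Fourth, I will check the ranking with deconvoluted intact mass data, adding the extracted ion areas across each main protein's proteoforms and scaling the total to 60. That ranking survives overlap, but the mass-based ratio rises with heating, so both lots need the same column temperature.

I will recommend work on VP1 incorporation only if the weak lot falls below the reference at 25 °C by clearly more than the injection scatter. Otherwise, I will look elsewhere.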